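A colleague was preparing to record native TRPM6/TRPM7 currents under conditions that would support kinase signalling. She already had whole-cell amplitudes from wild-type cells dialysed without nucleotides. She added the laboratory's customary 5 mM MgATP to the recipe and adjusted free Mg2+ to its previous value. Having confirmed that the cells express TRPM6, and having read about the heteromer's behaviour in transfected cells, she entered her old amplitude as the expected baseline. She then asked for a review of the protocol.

Her baseline is probably about three times too high. The reported MgATP insensitivity of overexpressed heteromers does not carry over to native current. In mouse trophoblast stem cells, TRPM6 gives only twofold protection, with an IC50 near 3.2 mM against 1.5 mM in its absence. The reason for the discrepancy is unresolved. She was right to match free Mg2+, but it is a separate inhibitor, and MgATP will still act.

She should multiply her nucleotide-free amplitude by 1 / (1 + ([MgATP]/3.2)^1.8), with concentration in mM. This leaves roughly 30% at 5 mM, 70% at 2 mM and 90% at 1 mM.

Since her aim is to supply kinases, I recommend starting at 1–2 mM, with a positive control to show that signalling works. The parameters come from one cell type, so she should alternate nucleotide-free and candidate solutions in a pilot, comparing fully developed currents at +80 mV after about 400 seconds. An unexpected ratio calls for her own titration. Cell numbers should then come from the mean and variance in the solution she adopts.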